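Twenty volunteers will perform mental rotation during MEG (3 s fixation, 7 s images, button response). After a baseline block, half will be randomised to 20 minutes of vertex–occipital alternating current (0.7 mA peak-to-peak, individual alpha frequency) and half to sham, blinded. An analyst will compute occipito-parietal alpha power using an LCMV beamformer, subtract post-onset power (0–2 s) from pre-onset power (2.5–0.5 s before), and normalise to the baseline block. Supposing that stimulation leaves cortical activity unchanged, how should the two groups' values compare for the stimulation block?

Stimulation produces a magnetic artifact far larger than the brain's signal, at the very frequency being measured. The beamformer suppresses most of it but leaves a residue, so absolute alpha power cannot be compared fairly between groups. The analysis, however, uses a difference between two equally long windows in the same trial. The current runs continuously through both, so a steady residue adds the same power to each and cancels. What remains is the usual fall in alpha power when the images appear. This works because the windows are subtracted, whereas a percentage change would keep the residue in its denominator.

Could the artifact itself change at image onset? To mimic enhanced modulation, it would have to be consistently weaker after onset than before, across trials and participants. The stimulator regulates its current, so changes in skin impedance have little effect on the current delivered. Heartbeat and breathing do modulate the artifact, but they are at most loosely timed to the images, and their contributions should largely average out between windows. A button press moves the head very little, and in mental rotation it comes at variable times, often late in the analysis window or beyond it. Any extra leakage from that movement would also tend to raise post-onset power, which is the wrong direction for a false enhancement. A task-locked residue is possible, but nothing in this task makes a substantial one likely.

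Normalising to the baseline block then allows for individual differences in alpha modulation. Practice and fatigue may shift the values away from baseline, but both groups share those influences.

If cortical activity is unchanged, the stimulation and sham groups should therefore have about the same normalised values, within the sampling variation expected with ten people per group.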